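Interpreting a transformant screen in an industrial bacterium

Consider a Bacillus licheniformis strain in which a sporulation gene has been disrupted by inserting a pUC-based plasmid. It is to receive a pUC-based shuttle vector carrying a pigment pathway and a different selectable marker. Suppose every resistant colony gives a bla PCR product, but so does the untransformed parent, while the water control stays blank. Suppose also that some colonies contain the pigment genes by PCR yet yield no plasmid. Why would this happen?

The two observations can be explained with different degrees of confidence. Integrating a whole plasmid puts its backbone into the chromosome along with its marker. A pUC backbone normally includes bla, so the parent's band is what its construction would predict. In any organism, primers that amplify the untransformed host cannot prove transformation.

The missing plasmid is less easily explained. Vector remnants are known in engineered Bacillus subtilis, where WB800N carries bla, the ColE1 origin and much of tetA. That species recombines homologous DNA, so a matching shuttle vector may integrate and confer resistance without remaining free. Even there, the frequency isn't established and may depend on the vector and delivery method. In this B. licheniformis strain, integration is only a possibility, and poor extraction could produce the same empty lane. The pigment PCR cannot decide the matter, since it detects the genes wherever they lie.

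The following procedure identifies usable clones without assuming a cause.

1. Obtain the map of the disruption plasmid and mark everything it shares with the shuttle vector, checking the resistance genes especially.
2. Replace the bla primers with a pair that gives no product from the parent, and rescreen.
3. Extract plasmid from several positives. For B. subtilis, a workable pretreatment is 1 mg/ml lysozyme in resuspension buffer for 30 minutes at 37 °C. Check that it works in this species by including a culture known to carry a plasmid.
4. Separate uncut and digested samples on a gel next to the original vector. A satisfactory clone shows free plasmid and the complete set of fragments, although it could also hold an integrated copy.

The check takes a day or two. If extraction works but many clones lack or lose the vector, the first thing to try is a host without vector remnants, with no promise of more pigment. If a clone passes and makes enough pigment, bank it and keep the present host.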